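Anyone culturing cells would assume that heat-inactivated serum still supplies its carrier proteins. But with heated serum, less of the secreted signal Wnt3a travels with its carrier afamin, probably because the carrier is damaged. The medium looks the same. My general reading is that habitual temperature treatments can selectively remove a mixture's less robust functions.

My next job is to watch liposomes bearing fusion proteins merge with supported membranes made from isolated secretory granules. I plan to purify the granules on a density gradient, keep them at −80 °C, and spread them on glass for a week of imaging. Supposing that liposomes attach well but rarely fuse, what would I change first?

I too would be relying on treated material to behave as untreated, when only its toughest functions may remain. Freezing stands in for heating, and attachment for the normal-looking medium. I could underestimate fusion and wrongly decide that the granules lack a necessary factor.

A closer precedent is that frozen endosomes can make malformed planar membranes, which dock Lassa pseudovirions but don't support fusion. At 4 °C they remain usable for two weeks, with about a quarter lost. For granules this is only a suspicion, and I have no known additive to restore them. So I'd split a new isolation between 4 °C and −80 °C, then compare smoothness and fusions per attached liposome against a fresh baseline. If only the frozen portion fails, I'll refrigerate, and measure the shelf life myself.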